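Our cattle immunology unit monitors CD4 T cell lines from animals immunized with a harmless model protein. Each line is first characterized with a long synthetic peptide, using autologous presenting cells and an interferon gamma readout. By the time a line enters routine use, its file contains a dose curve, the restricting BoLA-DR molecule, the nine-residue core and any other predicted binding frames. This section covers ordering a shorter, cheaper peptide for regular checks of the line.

Begin the peptide four residues before the core's first position (P1), and keep those residues native.

1. Calculate the start as n − 4, where n is P1's position. Stopping at P-2 preserves the conserved backbone contacts but can sacrifice severalfold potency.
2. Retain any rival P1 within this flank unless removal demonstrably helps or you need a single register. Cutting can cost more than competition does. An upstream rival P1 is already gone, so cut no further.
3. Leave the core unchanged, since stronger anchors can impair recognition.
4. Compare the parent with P-4, P-3 and P-2 starts, keeping the C-terminus and terminal chemistry identical so that only the flank varies.
5. Include a control with glycines at P-4 and P-3. It separates length from side chains, which spacers only partly replace.
6. Titrate together and fit response = baseline + (maximum − baseline) × dose / (EC50 + dose). Require unchanged EC50 and maximum across repeats, because either can suffer.

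This default rests on limited mouse evidence, so check each cattle line.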